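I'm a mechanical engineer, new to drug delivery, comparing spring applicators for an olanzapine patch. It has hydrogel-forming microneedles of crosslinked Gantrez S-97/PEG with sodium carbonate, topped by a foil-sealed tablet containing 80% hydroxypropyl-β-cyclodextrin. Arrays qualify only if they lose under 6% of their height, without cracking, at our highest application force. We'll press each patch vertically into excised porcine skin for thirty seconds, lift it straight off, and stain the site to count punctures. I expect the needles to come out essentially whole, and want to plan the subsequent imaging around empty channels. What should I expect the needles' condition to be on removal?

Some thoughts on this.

Hydrogel-forming needles are expected to come out whole because their polymer chains are crosslinked, so they absorb fluid and swell without dissolving. That relies on the network staying intact and retaining enough strength for withdrawal. Sodium carbonate reduces ester crosslinking between Gantrez and PEG and increases swelling, so this formulation could become soft and fragile during prolonged wear. Thirty seconds in excised skin, however, should allow only limited hydration, mostly at the surfaces and tips.

Could the tablet change that? A concentrated cyclodextrin solution might affect the swelling or strength of the gel, but the tablet would first have to dissolve and reach the needles. Fluid would need to travel up through the needles and baseplate, which is implausible in half a minute, and the foil keeps outside moisture away. I see no realistic opportunity for either the cyclodextrin or the olanzapine to weaken the shafts.

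That leaves mechanical damage. Dry needles can crack under compression or snap under sideways loading. Your qualification excludes arrays that crack or shorten appreciably at the highest application force. A spring can load them faster than a compression test does, but skin is compliant and cushions the contact. Vertical insertion and a straight lift keep bending small, and the needles should not have swollen enough to anchor themselves and tear off. The skin will recoil after withdrawal, making the channels smaller than the needles, but that does not imply retained material.

I expect, with high confidence, that the needles will come out essentially whole and attached to the baseplate, with at most slight softening or blunting of the tips. You can plan the imaging around empty channels.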